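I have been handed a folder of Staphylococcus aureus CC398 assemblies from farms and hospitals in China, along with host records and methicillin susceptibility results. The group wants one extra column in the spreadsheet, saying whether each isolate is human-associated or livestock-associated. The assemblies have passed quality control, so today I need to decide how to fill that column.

Ordinarily I would read off the three canonical SNPs, but their "human" verdict merely excludes the classic Western livestock lineage. A separate Chinese animal clade, which includes pig MRSA, gets the same verdict. I would undercount livestock association.

So my real task is choosing references. I cannot recognise that clade without regional animal genomes, and I must keep the methicillin-susceptible ones because they form most of it. I'll combine them with local patient and farm worker genomes and international references, mask recombination, and infer a core-genome tree.

My column then needs four values. "Classic livestock" covers the clade with livestock SNPs, usually carrying tet(M). "Regional livestock" covers human SNP types that group firmly with animal isolates and lack the full scn, chp and sak set, with tet(L) as corroboration. "Human-associated" covers those grouping with human isolates, generally with immune evasion genes retained. Anything else is "unresolved".

I'll check that hosts and genes agree across each clade. I won't presume the proportions, since classic livestock CC398 occurs in China too.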